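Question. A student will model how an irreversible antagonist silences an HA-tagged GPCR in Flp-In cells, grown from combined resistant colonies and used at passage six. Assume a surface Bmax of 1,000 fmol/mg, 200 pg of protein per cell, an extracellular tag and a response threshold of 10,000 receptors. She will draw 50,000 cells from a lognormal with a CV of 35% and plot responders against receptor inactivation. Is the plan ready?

Model answer. The centre of her distribution rests on data, but its shape has simply been chosen. Any prediction of how many individuals cross a threshold depends on shape, which a pooled measurement cannot reveal. Members holding nothing disappear into the mean and make the rest look poorer than they are.

Her mean is M = 0.602 × 1,000 × 200, or about 120,000. If half the cells were negative, the others would average 240,000. She would predict twice the true number of initial responders and underestimate how much inactivation they tolerate.

The plan is therefore not ready. Combined colonies form an uncloned pool, and neither resistance nor single-site integration ensures even expression. With some receptors, for reasons unknown, such pools span undetectable to very high levels.

She should keep M fixed and run negative fractions f of 0, 0.25 and 0.5, with expresser CVs c from 0.35 to 1.5. Expressers take a mean m = M/(1 − f), with σ² = ln(1 + c²) and μ = ln(m) − σ²/2. These scenarios test sensitivity and are not estimates. Since her plot will change with f, she must then stain chilled live cells for HA, gate against parental cells, and check that the final simulation reproduces the mean, negative fraction and upper tail.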